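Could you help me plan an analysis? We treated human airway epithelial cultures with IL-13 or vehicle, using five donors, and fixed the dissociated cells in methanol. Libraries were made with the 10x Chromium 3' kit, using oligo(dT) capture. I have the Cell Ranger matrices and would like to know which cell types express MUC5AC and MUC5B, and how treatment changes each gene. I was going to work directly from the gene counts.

Your gene counts are the right starting point. They would need a closer look in a probe-based assay such as Flex, where a total usually sums about three probe pairs and one pair can supply nearly everything. Your libraries came from oligo(dT) capture of poly(A) tails, so there are no gene-specific probes to inspect, filter or average. Use the standard workflow.

1. Load the filtered gene matrices, and remove poor-quality cells and likely doublets, checking each sample separately.
2. Normalize, cluster and label the cells, using several markers for each type.
3. Plot both mucins by cell type and treatment, and check that the patterns hold across donors.
4. Sum raw counts for each combination of donor, treatment and cell type. Test these with edgeR or DESeq2, including donor and treatment in the design, because donors are your replicates.
5. Examine cell type proportions as well, since IL-13 may change both the number of goblet cells and the expression within them.

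Report each gene's fold change and adjusted p-value for each cell type.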